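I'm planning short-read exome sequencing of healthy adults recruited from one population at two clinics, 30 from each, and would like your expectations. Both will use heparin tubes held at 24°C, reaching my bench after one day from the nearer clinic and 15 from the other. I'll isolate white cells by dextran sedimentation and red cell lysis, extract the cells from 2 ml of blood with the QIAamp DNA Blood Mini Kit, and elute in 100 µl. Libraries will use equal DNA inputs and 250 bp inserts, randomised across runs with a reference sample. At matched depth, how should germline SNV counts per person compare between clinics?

Picture a white cell in one of your tubes. After a day at 24°C it is usually intact, with its DNA wrapped in chromatin. Over the following days glucose runs out and the blood acidifies. Neutrophils die first, while lymphocytes hold on longer. By day 15 many cells are dead or leaky, and heparin does not chelate the metal ions their nucleases need, so some DNA will be cut.

To alter your calls, however, that cutting would have to leave most recovered DNA near or below the 250 bp insert size. Cells that have disintegrated are largely lost during sedimentation, red cell lysis and washing, and their small fragments leave with the supernatant. The pellet favours surviving cells and nuclei with much longer DNA. Even pieces a few kilobases long are ample for your libraries. Those washes and the column also remove most of the heparin.

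The larger effect is probably on how many cells reach the column. As a rough estimate, 2 ml of fresh blood holds ten million white cells and 60 µg of DNA. Recovering just 2% would give about 1 µg, or 12 ng/µl, against the roughly 50 to 200 ng a typical exome library needs. Losses would have to be extreme to prevent equal inputs. The survivors will be richer in lymphocytes, but they carry the same inherited sequence, apart from small rearranged immune receptor regions. Scattered damaged bases will rarely mimic a variant present in half the reads.

You should therefore see essentially the same germline SNV counts per person from both clinics at matched depth, with any difference small beside ordinary variation between people. Expect lower DNA yields and perhaps some smearing from the 15-day samples, so set inputs by fluorometry and match depth after removing duplicates.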